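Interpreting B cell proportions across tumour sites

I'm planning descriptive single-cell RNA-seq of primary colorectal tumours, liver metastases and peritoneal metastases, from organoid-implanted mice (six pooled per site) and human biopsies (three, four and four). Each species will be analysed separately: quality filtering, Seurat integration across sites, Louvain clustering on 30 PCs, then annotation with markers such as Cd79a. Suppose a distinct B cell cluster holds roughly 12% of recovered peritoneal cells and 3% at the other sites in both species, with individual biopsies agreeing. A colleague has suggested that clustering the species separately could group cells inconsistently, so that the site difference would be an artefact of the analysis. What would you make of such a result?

I would take it as a real, roughly fourfold enrichment of B cells among cells recovered from peritoneal metastases, seen in both species. Separate clustering is very unlikely to explain it.

The comparison is between sites within each species, and those cells are integrated and clustered together under the same rules. Analysing the species separately can shift the boundaries between closely related states, which would matter if you were matching fine B cell subtypes. B cells as a lineage, however, have a distinctive programme, including Cd79a, Cd79b and Ms4a1, and separate readily from other cells. To turn 3% into 12%, clustering would have to misassign most of the B cell population in a site-specific way, and do so in two independent analyses.

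Agreement among individual biopsies shows that one patient isn't driving the result, and the pooled mice support it. It also makes biological sense, since the peritoneal cavity and omental milky spots are rich in B cells. Report it as a share of recovered cells, with each biopsy plotted.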